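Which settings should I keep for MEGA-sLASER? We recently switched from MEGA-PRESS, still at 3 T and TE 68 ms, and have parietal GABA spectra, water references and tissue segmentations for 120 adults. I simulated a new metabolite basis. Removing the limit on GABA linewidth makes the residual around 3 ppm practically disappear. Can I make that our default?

First overlay the fitted GABA on your averaged data. If it now reaches across 3.2 ppm, restore the limit. Your sequence still co-edits macromolecules, and unrestricted GABA can swallow those plus a separate feature there, erasing the residual while blurring differences between people.

Then, for each setting, rank-correlate water-referenced estimates, without tissue correction, against grey matter fraction, excluding bivariate outliers. Grey matter holds more GABA than white, so distrust a setting whose correlation is clearly weaker when you bootstrap subjects. This is only a proxy for accuracy. If it is inconclusive, follow the overlay.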